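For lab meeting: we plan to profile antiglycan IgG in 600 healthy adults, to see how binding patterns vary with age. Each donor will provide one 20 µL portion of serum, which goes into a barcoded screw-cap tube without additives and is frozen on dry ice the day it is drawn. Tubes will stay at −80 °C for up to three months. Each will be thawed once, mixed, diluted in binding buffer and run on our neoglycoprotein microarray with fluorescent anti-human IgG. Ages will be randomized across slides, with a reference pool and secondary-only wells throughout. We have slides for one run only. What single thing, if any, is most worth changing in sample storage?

The first question is whether the antibodies will last, and IgG in undiluted serum is stable at −80 °C for years. Three months and a single thaw should make no appreciable difference to binding, even if some age groups are recruited earlier than others. Glycerol, protease inhibitors or azide would therefore have little to protect against.

The small volume makes adsorption and water loss worth considering. Your 20 µL contains roughly 200 µg of IgG within more than a milligram of total protein, whereas the wetted plastic can bind something on the order of a microgram, so losses to the wall are negligible. Ice has a very low vapor pressure at −80 °C, and a closed screw-cap tube should lose very little water over this period. Mixing after the thaw takes care of concentration gradients formed during freezing.

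Dry ice can introduce carbon dioxide into a tube and lower the pH on thawing. However, serum is buffered, IgG tolerates mild acidification, and you will dilute into binding buffer before measuring anything. Time in the freezer also lets trapped gas escape. This is an unlikely source of altered binding, and a still less likely source of a trend with age.

Finally, one tube per donor leaves no backup. Splitting it would spare a second thaw if you repeated the assay, but you have slides for only one run, and 10 µL portions would add transfers and labeling opportunities for error across 600 donors. A second freezer would insure against a rare failure, but IgG would usually survive even a temporary warming.

I see no storage risk large enough to justify a change. Go ahead as planned.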